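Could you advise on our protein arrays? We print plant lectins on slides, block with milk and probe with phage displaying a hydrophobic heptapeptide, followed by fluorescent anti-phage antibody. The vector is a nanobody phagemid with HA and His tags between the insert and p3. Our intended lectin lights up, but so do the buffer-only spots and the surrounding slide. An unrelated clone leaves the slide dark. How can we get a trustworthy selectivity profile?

Move the same heptapeptide onto a spacer of just three alanines before you interpret another slide. Inverse PCR can remove the tags, remaining spacer and any intervening amber codon, and your detection antibody needs none of them.

A hydrophobic peptide joined to a long tagged linker can adhere to a blocked surface even when the peptide is selective. Your unrelated clone does not contain that pairing, so its dark slide cannot rule this out. Further blocking would still leave you profiling the same fusion.

Probe replicate arrays with serial dilutions of the original and shortened constructs, matched for virion concentration. Include a peptide-free version of each vector. Compare raw fluorescence at the lectin spots and buffer spots before subtracting anything.

If the slide darkens while your lectin stays bright, collect the profile with the shortened construct. If it still glows, examine binding to the slide coating and milk. Extend the spacer only if the lectin signal vanishes. The evidence is sparse and comes from milk-blocked wells, so these paired arrays are your check that it carries over.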